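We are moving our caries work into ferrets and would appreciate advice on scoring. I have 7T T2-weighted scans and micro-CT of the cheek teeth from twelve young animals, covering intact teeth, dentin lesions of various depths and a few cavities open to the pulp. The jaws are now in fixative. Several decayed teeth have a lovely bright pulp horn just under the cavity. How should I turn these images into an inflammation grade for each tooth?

Look at your intact teeth before grading anything. In young rats, healthy molar horns are nearly always bright, and they look much the same under moderate caries. Whether ferrets share this is unproven, but if they do, scoring bright horns would make most healthy teeth positive.

1. Map horn brightness in intact teeth matched for age and tooth type, reserving some for a later check.
2. Use micro-CT alone to classify lesions as middle-third, inner-third or exposed.
3. If intact horns are bright, grade brightness limited to a horn as indistinguishable from normal. Early pulpitis could still be present.
4. Follow adjacent slices for brightness extending through the coronal pulp, and for dark patches at exposures. In rats, these suggest spreading and severe inflammation, respectively.
5. Divide the maximum signal in a small pulp region under the lesion by the deep masseter maximum in that slice. Use this to document darkening, since the peak need not rise as inflammation spreads.

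Finally, confirm that the reserved teeth score negative, and section the jaws to see whether inflammatory cells follow your grades.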